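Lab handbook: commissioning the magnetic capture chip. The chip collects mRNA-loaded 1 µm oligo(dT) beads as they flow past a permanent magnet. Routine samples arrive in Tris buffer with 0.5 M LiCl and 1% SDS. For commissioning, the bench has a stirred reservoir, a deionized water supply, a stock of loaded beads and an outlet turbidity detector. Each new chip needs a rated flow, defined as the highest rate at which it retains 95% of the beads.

Rate the chip with freshly dispersed, loaded beads in the sample buffer. In water, these beads can form clusters of roughly 3–6 µm within minutes despite vigorous stirring. In the salty SDS buffer they stay near 1.1 µm, the opposite of what salt screening alone predicts.

1. Fill the reservoir with loaded beads in sample buffer and design for single beads. Clusters are easier to catch, so water can inflate the rating. Plain carboxyl beads are a misleading substitute because they stay single in water.
2. Probe-sonicate before each run to reset the suspension. For 0.4 L, use one minute at about 50 kW/m³. Calibrate in water with P/V = ρ·cp·ΔT/Δt, which is density times specific heat capacity times heating rate.
3. Measure size immediately and every five minutes while stirring, and confirm by microscopy. Begin with the highest bead concentration, which clusters fastest.
4. Continue sizing the feed during capture. Clustering both lowers turbidity at constant bead mass and improves retention, distorting the breakthrough curve. If size drifts, sonicate again or model the measured distribution.
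5. Redisperse all stored beads. Even in lysis buffer, refrigeration produces small clusters overnight and larger ones over days. Freezing also causes clustering, and freeze-drying is worst. For freeze-dried stock, use ten seconds at about 1,350 kW/m³ in 15 mL.
6. Check binding capacity after sonication. Expect it to survive the mild setting, but the effects of stronger sonication and drying are unknown. The integrity of bound RNA is also untested, so examine an eluate by electrophoresis.

This guidance rests on one bead type carrying purified RNA. RNA probably links the beads while SDS stabilizes them. If the cause matters, include unloaded oligo(dT) beads and detergent-free buffer. Check lysates separately, along with dilute wash and elution buffers, which may behave like water.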